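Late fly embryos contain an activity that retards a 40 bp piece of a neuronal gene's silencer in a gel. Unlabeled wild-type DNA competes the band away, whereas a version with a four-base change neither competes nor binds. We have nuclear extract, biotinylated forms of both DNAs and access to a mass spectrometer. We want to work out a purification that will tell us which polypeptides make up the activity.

Start with what beads collect. Let a sample contain an amount F of factor, of which wild-type beads capture a large fraction w and mutant beads a small fraction m. Let either bead capture a fraction s of a sticky protein present in amount B.

One pass yields wF + sB on wild-type beads and mF + sB on mutant beads. Summed over many proteins, sB can dwarf wF. Because m is not zero, rejecting everything in the control can also reject the factor.

Now transfer each supernatant to fresh beads of the other type. Assuming constant capture fractions, the second beads hold these amounts.

| Order | Factor | Sticky protein |
|---|---|---|
| Mutant, then wild-type | w(1 − m)F | s(1 − s)B |
| Wild-type, then mutant | m(1 − w)F | s(1 − s)B |

The experimental yield barely falls, the control loses most of its factor, and the stickiest proteins decline in both. The procedure follows.

1. Prefractionate extract from the most active stage so that background cannot block capture. Set gel-shift salt and titrate poly(dI-dC) around 15 µg/mL.
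2. Prepare two portions of each bead type, matching DNA loading to keep s equal.
3. Incubate equal halves with mutant and wild-type beads for roughly an hour in the cold.
4. Assay the supernatants by gel shift. Poor wild-type depletion calls for more beads or another first round in both halves. Substantial loss on mutant beads, or activity too fragile for two incubations, rules the method out.
5. Incubate each supernatant with fresh beads of the opposite type.
6. Wash alike, step the salt up to 1 M KCl, and submit the active fraction with its control.
7. Since s(1 − s)B is not zero, rank enriched candidates by spectra and distinct peptides.
8. Test translated candidates separately and together for the native shift and competition pattern, then seek antibody supershifts of the native complex.

Experience with this scheme is slight, so check its prediction that only the final wild-type eluate is active.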